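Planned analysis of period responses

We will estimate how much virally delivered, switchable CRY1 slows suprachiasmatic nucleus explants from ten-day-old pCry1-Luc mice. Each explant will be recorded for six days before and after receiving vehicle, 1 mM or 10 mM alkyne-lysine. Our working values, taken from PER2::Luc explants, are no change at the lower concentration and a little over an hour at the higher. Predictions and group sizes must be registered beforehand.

We predict nearly one hour of lengthening at 1 mM and about two at 10 mM. These predictions add 0.7–1 h to the working values, which probably understate the response because they come from mice whose PER2, a CRY1 partner, is a fusion protein. Both doses will be tested against vehicle. Using n = 19 × (SD/effect)² + 1, with SD and discounted effect both 0.6 h, requires 20 explants per group, raised to 25 at 10 mM for damping. The adjustment is tentative, so we will first pilot both lines using one virus preparation.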